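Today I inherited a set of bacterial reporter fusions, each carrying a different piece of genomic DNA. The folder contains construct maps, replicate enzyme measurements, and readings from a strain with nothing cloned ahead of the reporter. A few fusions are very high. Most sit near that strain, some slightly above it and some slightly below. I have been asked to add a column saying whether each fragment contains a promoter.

The only negative control here has no insert, and most of my calls depend on tiny differences from it. Adding DNA can itself move the background by changing read-through, a junction promoter, or the message's stability or translation. A fragment could lower the background, add real transcription, and land exactly on the control. More cultures would just make me confident about the wrong subtraction.

I can score the very high fusions now. Everything within a few-fold of the control gets "weak activity unresolved" until I can compare it with a disabled copy of itself.

To build those copies, I will first find candidate −10 elements on both strands, from mapped starts if possible. Each sigma-70 candidate gets one change, either −11 A to T or −7 T to A. Other sigma factors will need different substitutions. Length and junctions must stay identical, and I must avoid regulator sites. If divergent promoters share a −10 region, one change might disable both.

Where several promoters point toward the reporter, I need each single mutant plus a version lacking all of them. Only that version counts as baseline, since removing one promoter can relieve interference with another.

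Then I will assay originals, mutants and the no-insert strain side by side, with host and medium held constant. Activity is the original's mean minus the fully disabled mean. For independent cultures, I add the squared standard errors and take the square root.

A repeatable decrease earns "active," wherever the no-insert strain falls. I will check for an in vitro transcript of the right size that disappears on mutation, knowing it may be faint. No decrease earns "no activity detected from the tested elements under these conditions," since I could have missed the real promoter.

Could one mutant serve the whole set? No. Evidence on these shifts is thin, and neither their size nor their direction is predictable. I will see each fragment's shift by comparing its disabled version with the no-insert strain. Some of these fragments may well be silent.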